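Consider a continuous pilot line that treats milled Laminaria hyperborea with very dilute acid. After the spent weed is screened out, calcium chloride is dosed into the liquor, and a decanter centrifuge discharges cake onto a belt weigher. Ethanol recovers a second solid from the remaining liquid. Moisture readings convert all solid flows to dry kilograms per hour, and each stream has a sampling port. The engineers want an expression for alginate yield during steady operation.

Let F, R, C and E be the dry flows of raw feed, residue, calcium cake and ethanol solid.

**Begin with what reaches the belt.** Weak acid liberates fucoidan while leaving most alginate in the tissue, probably held by calcium. The dosing step then precipitates a mixture, which may contain less mannuronic acid than fucose. If its alginate mass fraction is a, its alginate flow is Ca.

The obvious expression, 100C/F, is therefore too large by a factor of 1/a. When the cake is mostly other material, the error can be severalfold and may reach tenfold or beyond. Better weighing cannot reveal a, and existing evidence is too slight to supply a default.

**Obtain a from the sugars.** Sample all four streams, washing both precipitates and adjusting C and E for the mass washed out. Hydrolyse dried portions for an hour in 72% sulfuric acid at 30 °C, followed by an hour in 4% at 121 °C. Use anion-exchange chromatography to find the mass fractions of mannuronic acid, m, and guluronic acid, g, together with fucose and glucose. Determine ash separately.

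Hydrolysis does not recover all the uronic acid, so process a known alginate in parallel to obtain recoveries rM and rG. Free acids also include water gained on cleavage, which a factor of 0.907 removes. Hence:

a = 0.907 × (m/rM + g/rG)

**Cake alginate yield (% of raw dry feed) = 100Ca/F.**

**Allow for incomplete capture.** Some alginate may leave the centrifuge dissolved. Repeat the calculation with E and its own composition, and name each stream by what it contains.

**Apply conservation of mass.** For any sugar with mass fraction x in each stream, the products cannot carry more than the weed released:

C × x(cake) + E × x(ethanol solid) ≤ F × x(feed) − R × x(residue).

If this fails, check the flows and assays before quoting a yield.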